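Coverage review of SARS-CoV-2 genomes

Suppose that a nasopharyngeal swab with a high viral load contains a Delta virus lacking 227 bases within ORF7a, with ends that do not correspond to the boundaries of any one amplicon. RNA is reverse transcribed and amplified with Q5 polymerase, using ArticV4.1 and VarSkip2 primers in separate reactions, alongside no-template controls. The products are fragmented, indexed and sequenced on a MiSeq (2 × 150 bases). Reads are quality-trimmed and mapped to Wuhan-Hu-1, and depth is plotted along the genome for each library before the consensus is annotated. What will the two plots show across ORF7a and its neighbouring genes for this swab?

Both plots will fall to essentially zero over the same 227 bases of ORF7a, with deep, uneven coverage through most of the neighbouring genes. The high viral load provides ample template, but no reads can come from bases that the virus lacks. An amplicon with primers on both sides of the deletion simply yields a shorter product. Where the deletion removes a primer site, that amplicon is lost, so the gap may extend further in one scheme than in the other.

A failed amplicon can also leave a hole when the sequence is present, but its edges follow that scheme's amplicon layout. ArticV4.1 and VarSkip2 use different primer positions, so ordinary dropout is very unlikely to produce a shared gap whose ends match no amplicon. Mapping failure is equally implausible, since Delta differs too little from Wuhan-Hu-1 to stop 150-base reads aligning here. Reads crossing the junction will be split or soft-clipped at consistent positions, giving the breakpoints for annotating a 227-base deletion.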